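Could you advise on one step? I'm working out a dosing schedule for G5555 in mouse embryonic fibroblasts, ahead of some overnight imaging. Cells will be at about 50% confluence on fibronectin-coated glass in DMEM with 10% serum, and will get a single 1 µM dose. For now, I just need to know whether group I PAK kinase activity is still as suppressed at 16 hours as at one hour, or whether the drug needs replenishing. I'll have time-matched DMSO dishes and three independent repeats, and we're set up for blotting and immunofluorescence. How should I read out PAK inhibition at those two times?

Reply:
You need a signal that depends on group I PAKs and turns over quickly enough to report their activity at the moment of harvest. The usual candidate is MEK1 phosphorylated at serine 298, a direct PAK site, so the question is whether anything about your cultures would make it misleading.

Adhesion is the first consideration, because this phosphorylation depends on integrin signalling and fades in detached cells. Subconfluent fibroblasts on fibronectin are about as favourable a setting as you could choose. The baseline may drift as they spread and divide overnight, but your time-matched DMSO dishes account for that. Serum is the next, since it drives the same pathway through Raf. However, Raf phosphorylates serines 218 and 222, so a site-specific antibody keeps those inputs apart. Serum would be a good reason to avoid phospho-ERK, while any drug binding by serum proteins is simply part of the exposure you want to test.

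You might wonder whether phospho-PAK itself would be more direct. G5555 competes with ATP, and an occupied kinase can still have its activation loop phosphorylated by other enzymes, so that band need not follow catalytic output. A substrate avoids this ambiguity. Nor is slow loss of existing phosphate likely to trouble you, as an hour should allow substantial turnover at serine 298, and your early sample will show the depth of suppression. Recovery by morning could reflect either drug loss or cellular adaptation, but either would tell you that the single dose had not held.

I would blot for phospho-S298 MEK1, normalise to total MEK1, and express each treated dish as a fraction of its matched DMSO dish across your three repeats. Because inhibition is reversible, lyse straight after removing the medium, without lingering in drug-free washes. If the fraction is as low at sixteen hours as at one, go ahead with a single dose. I am confident this readout is sufficient for your scheduling decision.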